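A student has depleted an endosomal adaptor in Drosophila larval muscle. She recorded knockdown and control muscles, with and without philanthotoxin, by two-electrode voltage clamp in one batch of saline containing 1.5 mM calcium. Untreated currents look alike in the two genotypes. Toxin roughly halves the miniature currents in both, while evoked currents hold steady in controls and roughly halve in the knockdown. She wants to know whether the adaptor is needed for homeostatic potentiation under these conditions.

Begin with a single vesicle, which produces a miniature current of mean amplitude q. An action potential releases m vesicles on average. With voltage clamped, the driving force stays fixed and their currents add approximately linearly, giving a mean evoked amplitude E = mq. Quantal content is therefore m = E/q.

The toxin reduces q to a fraction f of its original size. If the terminal responds by multiplying release by h, the treated evoked amplitude becomes E′ = hfE. Full compensation means E′ = E, so h = 1/f. Without compensation, h = 1.

Finding h = 1 can mislead when the bath contains only 0.3–0.5 mM calcium. There, potentiation may be induced but go unexpressed, even in a muscle knockdown with normal baseline release. Such data call for a repeat near 1.5 mM and separate control of calcium during incubation and recording. This student, however, already worked at 1.5 mM, the assumed physiological level. Low calcium cannot explain her result, and the ordinary analysis applies.

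1. Divide mean evoked amplitude by mean miniature amplitude for each muscle, and average within each of the four groups.

2. Obtain f for each genotype by dividing treated by untreated miniature amplitude. Both give about one half, so the toxin worked and full compensation requires h of about 2.

3. Obtain h by dividing treated by untreated quantal content. Controls give roughly 1/0.5 = 2, and the knockdown gives roughly 0.5/0.5 = 1.

4. Compare untreated quantal contents to confirm that baseline release is similar.

5. Put confidence intervals on both ratios and test the interaction between genotype and treatment, allowing for muscles that share a larva.

If that difference holds and the knockdown is specific, she can report that the adaptor is required in muscle for homeostatic potentiation at 1.5 mM calcium. This answers her question, while leaving open which stage fails.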